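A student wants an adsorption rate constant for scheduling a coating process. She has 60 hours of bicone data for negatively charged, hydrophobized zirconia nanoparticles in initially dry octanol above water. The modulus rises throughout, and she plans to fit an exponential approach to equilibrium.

1. Dense particles sit above the interface in oil that absorbs water. Why does that matter?

Water may aggregate them, so her fit could describe sediment accumulating, even on a repelling interface.

2. Would presaturation rescue the fit?

No, it could destabilize them sooner.

3. What should precede fitting?

She should track haze and supernatant concentration for 60 hours in dry, partly wet, saturated and water-contacting octanol, matching cell material and depth. She should fit only data preceding appreciable deposition, provided pendant drop tension falls below a particle-free blank, with impurities excluded.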